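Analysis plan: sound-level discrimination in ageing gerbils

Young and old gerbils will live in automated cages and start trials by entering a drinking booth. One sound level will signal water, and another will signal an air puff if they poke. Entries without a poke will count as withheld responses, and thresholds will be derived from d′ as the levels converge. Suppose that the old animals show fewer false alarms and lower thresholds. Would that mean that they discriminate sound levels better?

An animal that starts its own trials can leave without poking for reasons unrelated to the sound. In young female mice discriminating frequencies in the Audiobox, retaining very brief visits produces more false alarms and higher thresholds than removing them. This needs checking in gerbils, where livelier youngsters could appear less sensitive simply by darting through the booth more often.

We will therefore plot pre-conditioning stay lengths separately for each age group. Where a distinct brief, pokeless peak appears, its position will set the cutoff before d′ is computed. All stays at or below it will be removed, irrespective of sound or response, and adjacent cutoffs will be tested.

Each gerbil's proportion of brief pokeless stays, by sound and difficulty, will be compared with its own baseline. Constant proportions will support removal, while increases will suggest that real avoidance is being lost, so the filtered estimate will not automatically take precedence.

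We will report both analyses and the proportions removed by sound and age. If the older animals' advantage appears under only one, we will describe it as dependent on scoring and will not claim better discrimination.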